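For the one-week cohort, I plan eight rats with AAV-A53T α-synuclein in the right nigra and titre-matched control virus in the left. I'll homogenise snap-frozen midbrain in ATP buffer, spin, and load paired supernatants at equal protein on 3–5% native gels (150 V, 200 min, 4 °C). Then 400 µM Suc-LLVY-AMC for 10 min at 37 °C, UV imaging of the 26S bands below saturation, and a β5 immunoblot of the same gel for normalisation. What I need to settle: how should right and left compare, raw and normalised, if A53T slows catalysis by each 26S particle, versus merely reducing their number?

Let's follow the proteasomes from tissue to band. Homogenising mixes those from transduced neurons with those from all the surrounding cells. If affected cells supplied, say, a fifth of the pool, halving their activity would lower the total by only 10%. This shrinks either effect without changing its direction, so we want a tight nigral dissection.

Next, ATP and cold help preserve 26S particles, while the spin and gel remove insoluble material and loosely bound partners. Inhibition from tightly bound synuclein or a lasting modification should travel with the particle, but readily reversible inhibition could be lost. That limits what we can infer from a negative result.

Then we add substrate. Calpains and other proteases can cleave LLVY, but they would have to migrate with these very large complexes to contribute. The gel separates them, along with free 20S, so appreciable interference is unlikely. Ten minutes allows little AMC diffusion, and blotting β5 in those same bands counts the particles responsible, provided the blot is linear.

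If A53T slows each particle, we expect lower raw fluorescence on the right, similar 26S β5, and a lower normalised ratio. If it merely reduces their number, raw fluorescence and 26S β5 should fall together, leaving the normalised right-to-left ratio near one. A mixture would lower both, with fluorescence falling further. The normalised value therefore distinguishes the two explanations, although no change in either measure would not exclude a diluted or reversible effect in the living neurons.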